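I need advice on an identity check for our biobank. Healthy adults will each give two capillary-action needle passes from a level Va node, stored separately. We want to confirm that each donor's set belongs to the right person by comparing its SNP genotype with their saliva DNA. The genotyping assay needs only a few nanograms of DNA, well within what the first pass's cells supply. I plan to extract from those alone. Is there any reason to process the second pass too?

Use the first-pass cells as you propose, and leave the second pass in storage.

The order of passes matters when you are profiling soluble proteins from healthy Va nodes by Olink. There, the second needle's first flush gives more signal and better agreement between donors, and setting it aside as bloody loses the most informative sample. You are reading inherited DNA variants, and the first pass already supplies enough DNA. Recovering more soluble protein cannot change a genotype. Any of the donor's own blood in the needle carries the same inherited variants, so you do not need a finger-prick control either.

1. Label the aspirate tubes and saliva sample in the donor's presence, and handle one person's material at a time.

2. Rinse the first needle with cold PBS and spin at 400 g for 5 minutes. If you rinse it several times, combine the resulting cell pellets.

3. Remove the supernatant and extract genomic DNA with a kit suited to small cell numbers. Include an extraction blank to reveal contamination.

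4. Measure the DNA with a fluorescent dye assay and dilute it to the input your genotyping panel specifies.

5. Run aspirate and saliva DNA on the same identity panel, together with the blank, a no-template control and a reference DNA of known genotype.

6. Apply the panel's call-quality limits. Calculate concordance as the number of matching genotypes divided by the number of sites called in both samples, and compare it with your laboratory's validated threshold.

7. If a pair disagrees, hold that donor's material, repeat the test and compare the aspirate with other donors collected that day to look for a swap.

The second pass adds nothing to this check, whether it is red or clear. Genotype the first-pass pellet and release each set once it matches the saliva.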